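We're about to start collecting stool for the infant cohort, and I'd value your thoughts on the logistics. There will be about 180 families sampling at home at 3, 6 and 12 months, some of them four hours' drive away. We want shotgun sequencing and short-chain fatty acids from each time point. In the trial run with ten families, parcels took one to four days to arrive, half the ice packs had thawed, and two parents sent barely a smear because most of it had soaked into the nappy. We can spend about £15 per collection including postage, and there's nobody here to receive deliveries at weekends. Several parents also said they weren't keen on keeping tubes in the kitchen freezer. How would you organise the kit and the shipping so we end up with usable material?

I'd drop the ice packs and have parents put stool straight into preservative for posting at room temperature. You can't keep parcels reliably cold for four days on £15, and this avoids home freezing too. Unpreserved stool keeps fermenting, which distorts short-chain fatty acids (SCFAs).

My first choice is two leakproof scoop tubes, one per assay, each with about 5 ml of 95% ethanol and mixing beads. Weigh them before dispatch and on return to get stool mass. Add gloves, liners, a picture card, absorbent, a sealed bag and a prepaid rigid mailer. Confirm that your carrier accepts ethanol, and label it flammable and to be kept away from children. Otherwise, OMNIgene GUT plus OMNImet GUT is the usual commercial pairing, but will probably exceed your budget.

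To avoid smears, have parents line the back of the nappy with a nonabsorbent liner or cling film, especially at three months, and scoop promptly. Ask for a chickpea-sized amount per tube, shaken hard, and include a wide-bore pipette for runny stool. They should avoid nappy cream and fill the DNA tube first if there's little. Allow a two-week window, since breastfed babies can go days between stools.

Ask for posting on Monday or Tuesday, keeping preserved samples in a cool, high cupboard until then. Have weekend arrivals held for Monday. Record collection and arrival times, feeding and antibiotics, freeze at minus 80°C, and send a replacement kit immediately if a sample is short.

Before ordering 540 kits plus 15% spare, check that your SCFA lab accepts ethanol samples. Then split six to ten fresh infant stools, comparing immediate freezing with two, four and seven days in the kit, including a warm condition. Check DNA yield too, as ethanol can lower it. If SCFAs drift, keep postal sequencing for everyone and collect fresh, chilled samples the same day from a nearby subset.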